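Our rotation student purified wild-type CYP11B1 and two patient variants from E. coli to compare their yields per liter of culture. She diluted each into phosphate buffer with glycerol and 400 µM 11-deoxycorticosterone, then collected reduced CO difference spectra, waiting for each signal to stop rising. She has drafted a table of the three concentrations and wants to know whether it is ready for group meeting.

A CO difference spectrum counts only enzyme that has been reduced, and dithionite reduces CYP11B1 incompletely even when steroid fills the active site. Her table may therefore reflect ease of reduction as well as yield, however long she waited.

I would first have her scan each protein with the same steroid but no dithionite. When the peak sits near 392 nm and further steroid has no effect, the micromolar stock concentration is A393 times the dilution, divided by 0.096, at 1 cm. The coefficient is a generic one and inactive heme can contribute, so purity matters.

Next she should make the CO complexes from new aliquots containing 5 mM Cymal-5 and no steroid. Absolute spectra must show the 392 nm peak fully replaced by the 448 nm peak before she trusts (ΔA450 − ΔA490) × dilution / 0.091.

This works for wild type, but evidence for variants is thin, and they may form inactive P420. If hers retain a 392 nm peak or develop one at 420 nm, she should tabulate the ferric estimates and mark the CO values as minimums.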